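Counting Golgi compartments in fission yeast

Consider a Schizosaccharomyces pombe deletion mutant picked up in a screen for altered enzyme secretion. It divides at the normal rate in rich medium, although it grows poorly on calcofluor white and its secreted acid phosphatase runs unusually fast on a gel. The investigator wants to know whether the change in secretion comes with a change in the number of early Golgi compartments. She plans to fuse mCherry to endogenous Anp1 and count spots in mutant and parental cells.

A quick count could show a loss of compartments when only the marker has been lost. Golgi enzymes stay in place through retrograde transport, and a trafficking defect can deplete them from cisternae that still exist. A smaller tag does not prevent this.

The strain might also prove impossible to build. Anp1 helps make wall mannoproteins, and a slight loss of activity from tagging may be too much for an already weakened pathway. Normal division offers no assurance. The marker should therefore be settled before primers are ordered.

1. List the mutant's defects. Here, calcofluor sensitivity and apparent underglycosylation argue against tagging mannosylation machinery. Zymolyase sensitivity or a thin mannoprotein layer would do the same.
2. Exclude the whole affected pathway, including backups. Mnn9 works with Anp1, and the GDP-mannose transporter Vrg4 supplies both, so neither is an independent control.
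3. Prefer a Golgi protein already tagged successfully in this mutant. In budding yeast ecm9Δ, the starting choice is Yol107w-3×EGFP, but fission yeast needs its own candidate. Sec7 marks the late Golgi and cannot substitute for an early marker.
4. Transform parent and mutant in parallel, including a locus known to accept a tag. If only the candidate fails, and only in the mutant, suspect a genetic interaction and switch markers. Rare survivors may carry suppressors or shortened tags. To test lethality, tag a heterozygous diploid and dissect tetrads.
5. Confirm the compartment by colocalization with Anp1 in the parent. In both strains, compare the marker with a late Golgi marker and measure total and punctate fluorescence before interpreting counts. Check that restoring the deleted gene reverses any difference.

The evidence for these precautions is limited to one budding yeast deletion in one background, with lethality inferred from failed construction. How often other mutants behave this way is unknown, and the last two steps test the strain at hand.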